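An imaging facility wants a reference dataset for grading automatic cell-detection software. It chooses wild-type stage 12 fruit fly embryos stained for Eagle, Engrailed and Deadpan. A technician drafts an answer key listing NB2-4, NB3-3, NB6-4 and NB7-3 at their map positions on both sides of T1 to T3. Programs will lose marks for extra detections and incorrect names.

At stage 12, each thoracic hemisegment holds five Eagle-positive neuroblasts, whereas an abdominal one holds four, counting the NB6-4 glioblast.

**Question 1. How would this key grade a perfect program?**

It would penalise correct answers. The key allows twenty-four cells where thirty are expected. It also gives the name NB3-3 to the additional cell, provisionally NB3-4, which sits at row three, column three.

**Question 2. How should the key be rebuilt?**

Prepare embryos with Msh added, since the present stains cannot separate the two neighbours. Annotate the Engrailed-positive NB6-4 and NB7-3 first. Of the three Eagle-positive neuroblasts left, the one lacking Msh is NB3-3. The Msh-positive cell just medial to it is NB3-4, and the Msh-positive cell anterolateral to it is NB2-4. Store the markers with each label.

**Question 3. Should every image be assigned thirty cells automatically?**

No. Support for the fifth cell is limited, and its detection rate is unknown. Annotators should score each image by hand, searching for faint or merged nuclei wherever only four appear.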